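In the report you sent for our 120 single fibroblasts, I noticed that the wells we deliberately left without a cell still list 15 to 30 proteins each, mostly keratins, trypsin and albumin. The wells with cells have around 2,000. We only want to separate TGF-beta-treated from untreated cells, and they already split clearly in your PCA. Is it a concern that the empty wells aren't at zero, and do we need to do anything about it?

No, that is normal background, and you don't need to repeat anything. Trypsin is added to every well, keratins come from skin and dust, and albumin usually comes from the culture medium. Finding 15 to 30 such proteins against about 2,000 in cells indicates a clean preparation. Blanks would be concerning if they held hundreds of cellular proteins, suggesting carryover or leakage from broken cells.

For the final analysis, exclude trypsin, albumin and skin keratins if they aren't already filtered, and report the blank counts in your methods. There is no need for blank subtraction. Provided treated and untreated cells were mixed across plates and run order, you can go ahead with the comparison.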